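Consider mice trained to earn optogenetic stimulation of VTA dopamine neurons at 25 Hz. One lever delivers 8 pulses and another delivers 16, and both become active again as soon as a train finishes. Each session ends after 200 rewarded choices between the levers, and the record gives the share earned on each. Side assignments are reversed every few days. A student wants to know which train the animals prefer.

The usual preference analysis is appropriate. For each mouse, calculate the fraction of choices that delivered 16 pulses once behavior has settled, and average across the two side assignments. Compare these fractions with one half, treating the mouse as the unit of analysis, and report a confidence interval.

Immediate re-arming causes trouble when trains are offered separately and judged by pressing rate. Both may then drive the animal as fast as it can move, and a lockout of about 1 s after train offset can expose the hidden difference. In this experiment, however, the measurement is the division of a fixed number of choices. A mouse working at full speed can still give nearly all of them to one lever. Its speed places no ceiling on that fraction, so the student has no reason to add a lockout.

Laboratories obtain mixed results with stimulation schedules, so the conclusion should be limited to the conditions used. The student can check it by confirming that preference follows the train when the sides reverse.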